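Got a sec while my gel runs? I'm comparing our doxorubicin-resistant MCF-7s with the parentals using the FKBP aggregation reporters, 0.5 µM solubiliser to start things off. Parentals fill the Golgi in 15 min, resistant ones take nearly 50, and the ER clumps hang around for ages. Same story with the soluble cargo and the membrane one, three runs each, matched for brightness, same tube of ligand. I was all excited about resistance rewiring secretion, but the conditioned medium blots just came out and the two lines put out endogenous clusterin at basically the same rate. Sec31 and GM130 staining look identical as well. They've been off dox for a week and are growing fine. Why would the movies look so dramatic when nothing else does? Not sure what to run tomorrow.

I suspect the resistant cells are pumping out your solubiliser. Doxorubicin selection often raises P-glycoprotein (ABCB1), which persists after a week off drug and can export FKBP ligands. Lingering clumps point to slow dissolution, which would delay both reporters but spare clusterin.

Tomorrow, run both lines with and without 1 µM tariquidar or elacridar, added 30 minutes beforehand and kept in. Avoid cyclosporin A and FK506, which bind immunophilins. Alongside, try 0.5, 2 and 5 µM solubiliser, scoring clump disappearance separately from Golgi filling. Rescue by both inhibitor and extra ligand would make efflux convincing, and calcein-AM loading gives a quick independent check.

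If clumps dissolve promptly but Golgi arrival still lags, confirm with RUSH before reviving the rewiring idea. Bulk clusterin blots could miss a modest delay.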